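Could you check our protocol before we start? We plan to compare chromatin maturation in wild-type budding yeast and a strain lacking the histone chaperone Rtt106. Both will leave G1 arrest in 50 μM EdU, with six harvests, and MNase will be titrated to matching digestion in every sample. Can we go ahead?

Unequal digestion is the usual worry, but your titration covers it. I'm more concerned that you never see either strain without a label, because a tracer can change what a mutation does. In yeast prion work, a tagged protein fragment can erase a mutation's effect on aggregate size.

Your tracer might exaggerate a difference instead. In another assembly mutant, cac1Δ, this EdU dose can activate the checkpoint and severely impede S phase, although wild type copes. That finding is qualitative and unexplained, so for your strain it is only a suspicion, but you could mistake stress for defective assembly.

First release both strains with and without EdU, comparing DNA content and checkpoint activation. If the label shifts either, switch both to density labelling: grow in ¹³C₆,d₇-glucose and ¹⁵N-ammonium sulphate, release into light medium, and isolate replicated nucleosomal DNA on CsCl gradients.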